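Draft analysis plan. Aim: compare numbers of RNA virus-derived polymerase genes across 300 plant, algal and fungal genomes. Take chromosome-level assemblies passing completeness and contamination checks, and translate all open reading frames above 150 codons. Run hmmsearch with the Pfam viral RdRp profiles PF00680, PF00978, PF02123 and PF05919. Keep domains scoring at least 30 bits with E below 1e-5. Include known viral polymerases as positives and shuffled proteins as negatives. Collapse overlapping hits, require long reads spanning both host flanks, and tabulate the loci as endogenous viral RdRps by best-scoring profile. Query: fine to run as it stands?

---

The count is meaningful only if each locus is both integrated and descended from an RNA virus. Contamination checks and long reads spanning both flanks deal well with integration. The 150 codon cutoff will miss decayed copies, including fungal mitovirus sequences interrupted by UGA codons, but that mainly limits the scope to relatively intact genes. Chance matches should be rare at the stated thresholds.

Ancestry is harder, because it depends on what else in these genomes resembles a viral polymerase. The host RdRps of RNA silencing have an unrelated fold and should not interfere. Reverse transcriptases, however, share the palm domain and catalytic aspartate motifs of viral RdRps. A sensitive profile, particularly a broad one such as PF00680, could give some of them scores above 30 bits. Retroelements occur in many thousands of copies in numerous plant genomes, so even a small passing fraction could outnumber the true viral insertions.

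Nothing in the plan would expose that error. Shuffling destroys the shared motifs, so the negatives would look clean, while the viral positives test only sensitivity. Retroelements have real host flanks and would pass the long read check. Choosing the best of four viral profiles then forces a viral label onto each one. The resulting differences between lineages could largely reflect retroelement abundance. Simply raising the threshold would sacrifice divergent viral copies too.

The plan should therefore not run as it stands. Some misclassification is likely, although its scale is uncertain. Keep the search as a way of finding candidates, then score each against all of Pfam, including the reverse transcriptase families, and count it only if a viral RdRp model clearly wins over the same region. Before tabulating, confirm representatives of each retained cluster by alignment and phylogeny alongside both viral polymerases and reverse transcriptases.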